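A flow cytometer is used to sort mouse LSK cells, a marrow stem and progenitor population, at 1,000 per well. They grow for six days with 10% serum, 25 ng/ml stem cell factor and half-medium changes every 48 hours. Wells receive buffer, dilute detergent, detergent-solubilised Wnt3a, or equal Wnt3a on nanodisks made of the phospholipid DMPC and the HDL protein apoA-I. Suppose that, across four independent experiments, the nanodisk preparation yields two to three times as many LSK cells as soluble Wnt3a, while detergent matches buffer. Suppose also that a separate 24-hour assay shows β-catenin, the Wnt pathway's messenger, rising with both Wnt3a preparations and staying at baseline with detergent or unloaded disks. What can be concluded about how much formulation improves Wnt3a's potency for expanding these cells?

A two- to threefold difference across four independent experiments is unlikely to be sorting noise, since random variation in 1,000 starting cells amounts to only a few percent. Detergent toxicity could have held back the soluble preparation, but detergent matches buffer, which makes that explanation unlikely too.

The nanodisk wells, however, receive phospholipid and apoA-I as well as Wnt3a. Together these form an HDL-like particle that accepts cholesterol from membranes and exchanges lipids with cells. Membrane cholesterol influences growth factor receptor signalling in blood progenitors, so the carrier could change proliferation, survival or retention of the LSK markers by itself. Serum already supplies lipoproteins, but that does not make fresh, cholesterol-free disks inert, particularly when they are replenished over six days. I cannot confidently predict the direction of their effect.

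Unloaded disks leave β-catenin at baseline, which seems reassuring until I consider what that measures. It shows that they do not activate this one pathway at 24 hours. Cells can expand through other routes, including the stem cell factor signalling already present, and unloaded disks are absent from the growth experiment. If the carrier alone doubled the yield while Wnt3a worked equally well in both forms, every stated result could still occur.

Potency also means the dose needed for a given effect, which a single dose cannot reveal. Growth compounds, so a twofold gain requires just one extra division in six days, and that could reflect a small or a large change in effective Wnt concentration.

The supported conclusion is that the complete nanodisk preparation yields two to three times as many LSK cells at this dose. I am confident that no figure for improved Wnt3a potency follows, because the carrier could account for some or all of the gain. To obtain one, add matched unloaded disks to the six-day assay, and compare dose-response curves for both Wnt3a forms, each against its own carrier.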